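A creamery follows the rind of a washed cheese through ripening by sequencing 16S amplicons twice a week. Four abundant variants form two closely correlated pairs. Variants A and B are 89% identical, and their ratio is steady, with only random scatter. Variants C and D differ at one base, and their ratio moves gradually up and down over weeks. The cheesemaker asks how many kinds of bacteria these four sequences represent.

**1. Does the steady ratio make A and B one bacterium?**

No. Two species sharing a rind layer can track within counting noise. These sequences differ by 11%, whereas copies in one genome usually differ by about 1% or less, so two organisms are likely.

**2. Does the moving ratio make C and D two bacteria?**

No. Several strains may each carry both sequences in different proportions. As those strains replace one another, the ratio shifts even though every cell contains both.

**3. What should decide the count?**

Classify all four, then search each pair against whole genomes of its assigned taxa and their relatives, recording full-length matches. Count A and B separately if each matches its own taxon well and the other's poorly. Merge C and D if one genome contains both exactly at separate loci, noting possible strain mixture. Otherwise report that pair both ways, because draft genomes can hide copies. Reference matches have unknown error rates, so sequence rind isolates if the answer must be firm.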